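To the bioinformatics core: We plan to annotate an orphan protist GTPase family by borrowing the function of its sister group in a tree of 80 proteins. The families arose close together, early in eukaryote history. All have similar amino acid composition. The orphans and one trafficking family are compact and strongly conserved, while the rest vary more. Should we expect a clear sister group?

Compositional bias is the customary worry, but your similar compositions argue against it.

We would look instead at the fact that two groups stand out in a quantity that contributes to the measurement. Such groups can score highly without having the property you want. Neuroscientists see this when finely structured brain waves appear too fast on a coarse grid, probably because local timing differences are averaged out.

In your tree, conservation contributes to apparent relatedness. The variable families may attract one another, taking the orphans' real sister with them and leaving the two conserved families joined by residues that all once had. So you may well get a clear, strongly supported pairing with the trafficking family whether or not it is true, and could assign the wrong function.

Before you annotate, we suggest ranking divergence independently of that tree. We would count unique substitutions in highly conserved columns, then add 100 random sequences individually, running parsimony with 20 addition orders for each. Branches attracting 5% or more, a rough cutoff, would be removed and the process repeated about four times. If those two families stay at the slow end, rate alone predicts their pairing. In that case, withhold the annotation until shared indels or intron positions back the relationship.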